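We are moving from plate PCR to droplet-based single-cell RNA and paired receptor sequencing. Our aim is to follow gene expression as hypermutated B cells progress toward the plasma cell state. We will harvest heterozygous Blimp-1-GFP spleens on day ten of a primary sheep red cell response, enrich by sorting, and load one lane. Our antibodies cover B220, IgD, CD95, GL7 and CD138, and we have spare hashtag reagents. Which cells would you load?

Load three populations, because the enrichment determines how much of the progression you can see. The customary GL7-positive gate would cut off its later part, as GL7 apparently declines while Blimp-1 climbs.

Start from B220-positive, IgD-low, CD95-positive events and view GFP against GL7. Establish GFP positivity using wild-type germinal center cells, then split the positive range where CD138 becomes common. Take dim GL7-positive cells, bright GL7-positive cells, and bright cells with low or absent GL7, giving each its own hashtag.

Keep dim GL7-negative cells out of the trajectory. They are mostly germline and could be mistaken for an intermediate stage. Early conventional plasma cells, which are B220-intermediate and CD138-positive, are also mostly unmutated. Add no light zone or dark zone restriction, since bright cells can fall outside both.

This pattern has had little replication, so load small, separately tagged samples of the two rejected populations and of follicular B cells. Use the receptor reads to confirm that most cells in each retained fraction exceed the follicular error rate before fitting a trajectory.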